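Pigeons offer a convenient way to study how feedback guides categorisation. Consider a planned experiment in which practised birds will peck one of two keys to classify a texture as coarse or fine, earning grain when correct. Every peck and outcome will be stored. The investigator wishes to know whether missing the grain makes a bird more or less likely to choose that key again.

A single regression can confuse side preference with a response to failure. Mice in visual tasks repeat errors in pooled fits, probably owing to disengaged episodes, yet tend to switch when classed as engaged. For pigeons, this is a reason to inspect seven lags of error weights. Flat positive weights, or repetition growing over successive errors, call for separating trials by engagement. A GLM-HMM, which infers states with different stimulus sensitivity, is one workable option. Present the weights for each state with the pooled ones. Then analyse simulated birds that change state but ignore history, and credit real birds with switching only beyond that baseline.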